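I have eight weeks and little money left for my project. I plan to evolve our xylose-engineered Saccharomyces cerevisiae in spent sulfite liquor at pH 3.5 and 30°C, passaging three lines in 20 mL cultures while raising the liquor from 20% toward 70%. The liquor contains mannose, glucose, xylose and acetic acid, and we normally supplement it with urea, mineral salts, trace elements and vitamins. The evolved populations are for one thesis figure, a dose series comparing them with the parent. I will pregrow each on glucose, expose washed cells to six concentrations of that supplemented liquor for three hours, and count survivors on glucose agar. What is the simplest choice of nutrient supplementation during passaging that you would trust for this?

The obvious choice is to keep our usual supplement, so let's see whether anything argues for changing it.

We could save a little by using urea alone, or nothing. But sulfite liquor is generally poor in usable nitrogen and may lack phosphate and vitamins, and acetic acid at pH 3.5 already makes growth expensive. Slower growth would cost us generations within our eight weeks. We might also select for coping with starvation, then test in supplemented liquor where that advantage disappears. At 20 mL per culture, the saving would be tiny.

Yeast extract would be easy, but it adds buffering and protective nutrients that the assay lacks. Lines could then look tolerant during passaging and disappoint in the figure.

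Could the full supplement mislead us too? The lines might come to depend on its vitamins, which would matter in an unsupplemented industrial process. Our only test uses the same supplemented liquor, though, and the parent gets it as well. The supplement might soften the stress, but we can raise the liquor toward 70% to maintain selection. Xylose use might drift while the cells favour glucose and mannose, but we pregrow and count on glucose and are claiming only survival.

That leaves the fact that passaging rewards growth, whereas our assay measures survival after a sudden three-hour exposure. Those traits may not improve together, but cutting nutrients would not reliably bring them closer. Pregrowing everything on glucose already limits any advantage from temporary acclimation.

So we should use the usual urea, mineral salts, trace elements and vitamins, at the same final concentrations at every liquor strength, just as in the assay. We can be quite confident in that choice, and moderately confident that the evolved populations will outlast the parent at the higher doses.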